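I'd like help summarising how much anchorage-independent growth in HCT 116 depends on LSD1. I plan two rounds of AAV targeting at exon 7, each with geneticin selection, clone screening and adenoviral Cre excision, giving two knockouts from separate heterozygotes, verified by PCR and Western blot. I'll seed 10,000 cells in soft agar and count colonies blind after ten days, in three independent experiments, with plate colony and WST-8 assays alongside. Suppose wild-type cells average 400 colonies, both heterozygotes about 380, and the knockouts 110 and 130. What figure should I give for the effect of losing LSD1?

Let's put the numbers up first. From 10,000 cells, wild type forms colonies at 4.0%, the heterozygotes at 3.8%, and the knockouts at 1.1% and 1.3%. The knockout mean of 120 colonies is 30% of wild type and about 32% of the heterozygote value.

Could we be looking at unrelated changes picked up during targeting? HCT 116 is mismatch-repair deficient, so its clones do accumulate mutations. But the heterozygotes have already been through AAV, geneticin, cloning and Cre, and they lost only about 5%. For the second round to explain our result, two separate lineages would each need to acquire a roughly threefold defect, of nearly the same size, just when they lost the remaining allele. That is much less likely than a shared effect of losing LSD1. Clonal variation could easily explain 110 versus 130, but hardly 380 versus 120. Re-expressing LSD1 would strengthen the attribution, though we don't need it to quote a figure.

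We should also ask whether the knockouts simply grow more slowly, leaving some colonies too small to count on day ten. That could contribute, and our plate colony and WST-8 assays will tell us. A similar deficit on plastic would point to a general growth defect, while a much smaller one would suggest a particular need for LSD1 without attachment. Either way, the measured reduction in soft agar stands, and only our explanation of it changes.

So we report that losing LSD1 reduces soft-agar colony formation at ten days by about 70%, or roughly threefold, relative to wild type. We give the two independent knockouts individually, at 72.5% and 67.5% reductions, and note that the heterozygotes are close to normal. Using those heterozygotes as the baseline gives 68%, essentially the same answer.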